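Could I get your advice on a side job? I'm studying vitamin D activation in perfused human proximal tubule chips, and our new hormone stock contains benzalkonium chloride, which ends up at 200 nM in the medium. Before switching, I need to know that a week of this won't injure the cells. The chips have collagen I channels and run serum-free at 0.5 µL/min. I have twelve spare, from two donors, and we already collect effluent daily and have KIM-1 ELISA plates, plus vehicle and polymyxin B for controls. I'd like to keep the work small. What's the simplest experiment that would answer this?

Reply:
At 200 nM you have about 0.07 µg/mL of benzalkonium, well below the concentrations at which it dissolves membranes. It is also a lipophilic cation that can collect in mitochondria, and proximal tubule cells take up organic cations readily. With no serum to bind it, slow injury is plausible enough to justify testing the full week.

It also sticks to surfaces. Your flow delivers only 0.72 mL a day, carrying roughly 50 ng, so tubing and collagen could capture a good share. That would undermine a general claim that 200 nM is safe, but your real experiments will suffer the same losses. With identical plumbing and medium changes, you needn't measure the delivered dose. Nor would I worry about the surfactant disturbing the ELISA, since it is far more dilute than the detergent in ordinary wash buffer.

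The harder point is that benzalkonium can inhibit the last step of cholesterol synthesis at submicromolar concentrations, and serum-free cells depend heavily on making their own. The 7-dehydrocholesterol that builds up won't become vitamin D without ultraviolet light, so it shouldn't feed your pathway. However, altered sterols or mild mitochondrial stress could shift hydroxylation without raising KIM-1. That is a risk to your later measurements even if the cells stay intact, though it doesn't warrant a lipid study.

Can we even count on KIM-1 to report outright death? Its release requires cells to express and shed it, and polymyxin B shows only that they do so after polymyxin injury. That leaves benzalkonium an open question, which has to be answered from experimental evidence in these chips. The little there is indicates that a week at around 100 nM can increase cell death, while KIM-1 stays flat even at ten times that concentration. The reason is unknown, but your dose carries a real risk of injury that the ELISA would miss.

I would give each donor two chips on vehicle, two on 200 nM benzalkonium and two on polymyxin B for seven days. Then stain in the chips with calcein AM, ethidium homodimer-1 and Hoechst, counting dead cells and total nuclei in at least three random regions per tubule. Treat each chip as one replicate. Switch only if viability and cell numbers match vehicle in both donors and the polymyxin chips show damage. That would exclude substantial injury in this plumbing only, since a wider claim would need the delivered exposure measured.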